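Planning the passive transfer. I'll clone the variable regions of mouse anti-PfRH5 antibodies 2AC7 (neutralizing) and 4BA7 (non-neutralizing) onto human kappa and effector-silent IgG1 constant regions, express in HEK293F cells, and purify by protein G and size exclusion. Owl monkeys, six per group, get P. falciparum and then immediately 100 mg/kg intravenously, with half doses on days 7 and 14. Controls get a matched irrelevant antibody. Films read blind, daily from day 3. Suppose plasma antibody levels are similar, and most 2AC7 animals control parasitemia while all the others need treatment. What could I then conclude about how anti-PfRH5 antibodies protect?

Consider what a merozoite encounters. It leaves a ruptured red cell and invades another within roughly a minute, exposing RH5 only briefly to engage basigin. An antibody must already be abundant and bind quickly. Your dose should initially give roughly 2 mg/mL in plasma, so the first emerging merozoites and subsequent generations will meet plenty of it.

Could the human constant regions change what the antibodies do in that moment? Constant regions can subtly affect flexibility and affinity, but both binding sites are transferred intact and the molecules remain bivalent IgG. To mislead you, the swap would have to abolish 2AC7's neutralization while leaving it protective by another route, despite a silenced Fc. That is unlikely, and the outcome you describe fits retained activity. A growth inhibition assay on the purified batches would confirm both phenotypes.

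The antibody, meanwhile, spends weeks as a foreign protein in a monkey and could be cleared by an anti-human response. That might permit late breakthrough, but your repeat doses and similar plasma levels make differential clearance a poor explanation for the split between groups.

You could conclude that a neutralizing anti-PfRH5 antibody is sufficient, at this high dose, to control blood-stage infection in most animals without needing normal complement or Fc receptor recruitment. Blocking red cell invasion is the likeliest mechanism, and the failure of 4BA7 shows that recognising PfRH5 is not enough by itself. This would not show that Fc functions add nothing to ordinary antibodies, or that 4BA7 would fail with an active Fc, since neither is tested. Nor would it establish protection at the lower concentrations typical of vaccination, and the monkeys' own developing immunity may help with eventual clearance.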